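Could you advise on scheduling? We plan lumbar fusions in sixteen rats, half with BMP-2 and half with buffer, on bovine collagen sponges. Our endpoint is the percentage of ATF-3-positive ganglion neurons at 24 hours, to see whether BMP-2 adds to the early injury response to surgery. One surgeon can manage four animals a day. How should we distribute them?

Before fixing numbers, I checked your control, since it includes a support that could shift the baseline unnoticed. In imaging, for instance, an anchor for recruiting a lipid-destroying enzyme can itself displace the membrane protein being watched.

For that to mislead, the support must affect your particular readout. Buffer-soaked collagen can increase macrophages in nearby ganglia by day 7, probably without touching them, and raised ATF-3 wouldn't justify blaming surgery for those. But you are measuring only day-1 ATF-3, whose mRNA rises similarly with or without the sponge, so a large shift in your neuron counts is unlikely. Your buffer group is the appropriate comparison.

Run four operating days with two rats from each group per day, in random order. Collect each animal's ganglia 24 hours after its own operation, score blind, and compare BMP-2 with buffer using day as a block.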